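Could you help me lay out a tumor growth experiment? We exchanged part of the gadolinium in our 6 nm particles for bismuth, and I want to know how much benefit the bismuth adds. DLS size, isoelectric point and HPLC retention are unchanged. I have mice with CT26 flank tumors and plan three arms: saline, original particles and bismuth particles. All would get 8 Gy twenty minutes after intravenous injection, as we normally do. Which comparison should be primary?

Your primary comparison depends on timing, so establish that first. Exchange may remove the smallest particles, and DLS can miss a 1–2 nm increase that could slow kidney clearance considerably. That mechanism is tentative, but none of your three assays measures circulation.

Compare the particles by Taylor dispersion with ICP-MS, resolving fragments with a multi-Gaussian fit. Use D = r²t/(24σ²) and diameter = kT/(3πηD), with capillary radius r, mean elution time t, temporal variance σ², thermal energy kT and viscosity η.

Even if they match, give each at treatment dose and sample at least three mice at 20 minutes, 1, 4 and 24 hours, and 7 days. Assay both metals in blood, tumor, kidney, liver, spleen and flank tissue, checking their ratio against the injectate. Irradiate each formulation once blood and flank levels are low while tumor levels hold.

If that yields two intervals, test both particles at both. Make the matched-interval comparisons primary, and read them alongside tumor metal content. Otherwise you could credit bismuth for an effect of timing or exposure.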